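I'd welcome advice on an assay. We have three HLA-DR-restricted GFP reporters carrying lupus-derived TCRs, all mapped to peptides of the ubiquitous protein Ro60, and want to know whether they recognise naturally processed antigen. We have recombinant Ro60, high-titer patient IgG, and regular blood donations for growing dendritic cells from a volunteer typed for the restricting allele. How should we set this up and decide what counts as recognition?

HLA mismatch is the usual first concern, but your donor has the allele you need. I'd think more about the fact that your test material is also a normal product of the cells receiving it. When the background is already doing what your intervention does, a before-and-after comparison understates the effect. In certain mice, for instance, an auditory synapse scarcely tires during sound, probably because its constant spontaneous activity has tired it in advance.

Steady display of the presenters' own Ro60 would be that background activity, and your recombinant protein the sound. A bona fide autoreactive TCR may therefore fire on unloaded dendritic cells, and a fold-over-background rule would reject it. I can't predict whether any of your three will.

Prepare dendritic cells and monocytes from the same volunteer. Preincubate Ro60 with IgG for an hour, for final concentrations of 2 and 20 µg/mL, and culture 50,000 reporters overnight with 50,000 loaded or unloaded presenters. Give both conditions HLA blocker or its isotype at 10 µg/mL, and include reporters alone.

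Count a blockable increase after loading as recognition of added protein. A high, blockable signal without loading suggests endogenous presentation, although you'd need further donors and a Ro60 knockdown to claim that. Keep such a TCR, and judge it on the monocytes, where a lower baseline may let the effect of loading show.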